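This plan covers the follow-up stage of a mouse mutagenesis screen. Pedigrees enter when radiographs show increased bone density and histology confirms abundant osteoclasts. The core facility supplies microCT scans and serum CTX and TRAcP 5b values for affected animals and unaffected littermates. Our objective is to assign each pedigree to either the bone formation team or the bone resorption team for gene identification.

Circulating CTX pools collagen fragments from the entire skeleton, so it depends on osteoclast abundance as well as performance. In dense bones, it can exceed twice normal despite severely impaired cells. CTX/TRAcP 5b will be supporting evidence only, because it is unvalidated here and a mutation may reduce both resorption and TRAP release.

Every pedigree will therefore undergo a direct resorption assay, whatever its serum values. We will sample about six mice per genotype, before three weeks where survival is poor. Where bone fills the marrow, spleen will supply precursors for both groups. Cells will be grown on bone slices with 25 ng/ml M-CSF and 50 ng/ml RANKL.

The primary endpoint is each mouse's resorbed area divided by its multinucleated TRAP-positive cell count in parallel wells. We will compare the confidence interval for the affected/unaffected ratio with a margin fixed beforehand from wild-type variability. Intervals below, above, or spanning it will mean defective resorption, intrinsically functional cells, or additional animals, respectively. Assignment to the formation team also requires an increased formation rate by calcein labeling.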